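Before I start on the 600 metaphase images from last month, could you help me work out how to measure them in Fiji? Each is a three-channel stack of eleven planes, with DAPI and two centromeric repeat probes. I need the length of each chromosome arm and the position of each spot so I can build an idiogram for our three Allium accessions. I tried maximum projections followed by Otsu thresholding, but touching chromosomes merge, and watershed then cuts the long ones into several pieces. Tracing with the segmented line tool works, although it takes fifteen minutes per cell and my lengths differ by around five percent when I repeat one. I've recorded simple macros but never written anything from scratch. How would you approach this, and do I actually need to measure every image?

You don't need all 600. About ten excellent spreads per accession, from at least five plants, is usually enough for an idiogram. I'd trace those by hand, which is roughly eight hours' work, and skip automatic segmentation.

- Record a maximum projection macro and run it through Process > Batch > Macro. Shortlist complete, similarly condensed spreads with clear centromeres. Touching chromosomes are fine, but avoid overlaps.
- Check the pixel calibration, then trace each arm from the constriction to the tip with a spline-fitted segmented line. Use the sharpest DAPI plane if projection blurs the ends.
- Press T to store each trace in the ROI Manager, name it by cell, chromosome and arm, and save the set. Measure then gives all the lengths.
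- Run Plot Profile on those lines in each probe channel, with the line about as wide as the chromosome. Peaks give each spot's distance from the centromere.

Express lengths as percentages of the cell's total and spot positions as fractions of the arm, which largely corrects for condensation. Pair homologues by length, arm ratio and signals, then report means and standard deviations across plants.

Your five percent error is tolerable once averaged, and fixing the zoom, contrast and rule for where tips end should reduce it. Add more cells only if similar chromosomes remain ambiguous. For less spreadsheet work, try the free program DRAWID, which builds idiograms as you trace.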